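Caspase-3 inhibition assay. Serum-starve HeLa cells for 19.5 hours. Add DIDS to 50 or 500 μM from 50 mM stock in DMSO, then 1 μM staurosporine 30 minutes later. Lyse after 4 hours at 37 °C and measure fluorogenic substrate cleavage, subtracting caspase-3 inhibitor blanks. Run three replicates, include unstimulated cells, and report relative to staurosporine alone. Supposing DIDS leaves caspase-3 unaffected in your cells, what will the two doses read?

Your cells spend 19.5 hours without serum, which HeLa cells generally tolerate, and then meet 0.1% or 1% DMSO along with the DIDS. Thirty minutes later staurosporine starts driving them into apoptosis, and at four hours caspase-3 should be strongly active.

The solvent is unmatched, so could it change that response? It would have to shift activity by tens of percent to resemble a convincing drug effect. At 0.1% that is very unlikely, and even 1% for 4.5 hours is a mild stress beside 1 μM staurosporine. Substantial toxicity usually needs higher concentrations or longer exposure.

At lysis, the enzyme could also meet leftover DIDS, which reacts with proteins and absorbs ultraviolet excitation light. That would matter if you lysed directly in the medium, but ordinary removal and rinsing should leave little free compound. Pellet any detached cells and include them, since they are rich in active caspase.

On your supposition, both 50 and 500 μM should read about 100% of staurosporine alone, with unstimulated cells well below that. A staurosporine plus 1% DMSO sample would confirm that the solvent contributes little.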